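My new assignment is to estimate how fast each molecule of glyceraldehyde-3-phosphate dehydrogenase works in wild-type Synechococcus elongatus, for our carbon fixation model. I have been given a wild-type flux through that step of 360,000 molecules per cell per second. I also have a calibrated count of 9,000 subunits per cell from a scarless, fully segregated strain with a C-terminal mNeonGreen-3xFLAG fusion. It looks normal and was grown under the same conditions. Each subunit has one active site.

Most people would divide 360,000 by 9,000 and report 40 turnovers per second. That pairs a wild-type flux with an enzyme count from cells that probably contain only about half the wild-type amount. This tag tends to have that effect in S. elongatus, even on Calvin cycle enzymes, however good the calibration is.

I therefore need wild-type copies first. Dividing by a tagged-to-wild-type ratio of r = 0.5 gives 18,000 sites. The rate is then 360,000 / 18,000, or about 20 per site per second. The shortcut would make the enzyme look twice as fast.

Because the evidence behind 0.5 is narrow, I will enter the rate as 40 × r and test the model across a broad range, including r = 1. If its conclusions change, I will measure r from shared native peptides by mass spectrometry, with four matched cultures per strain.

I will normalize to the bulk proteome, since the binding partner phosphoribulokinase could also be depleted. Nor will I assume that the tagged strain carries the wild-type flux.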